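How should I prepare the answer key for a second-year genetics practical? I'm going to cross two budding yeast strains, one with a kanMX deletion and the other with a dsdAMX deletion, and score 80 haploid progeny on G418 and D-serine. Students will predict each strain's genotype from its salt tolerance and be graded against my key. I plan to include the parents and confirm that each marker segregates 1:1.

Verify the D-serine column before grading anyone against it. Expect dsdAMX to be miscalled more often than kanMX, around one time in ten or more, going by limited evidence from one locus in one cross. Correct parents don't vouch for all progeny, and opposite mistakes can preserve 1:1 segregation.

Use PCR to test both alleles in the parents and in 20 positive and 20 negative progeny of assorted genotypes. Forty matches bound the error rate at about 7.5%, so test more if grading demands better. If you confirm even one mismatch, type all 80 and build the key from those results.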